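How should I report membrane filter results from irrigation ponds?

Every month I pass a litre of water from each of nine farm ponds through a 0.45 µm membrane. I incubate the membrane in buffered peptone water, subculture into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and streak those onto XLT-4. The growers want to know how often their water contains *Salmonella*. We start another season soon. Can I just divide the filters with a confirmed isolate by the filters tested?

Best answer: Streak the incubated peptone water straight onto XLT-4 as well, and wait for that plate before calling any filter negative. RV and TT can both fail while this pre-enrichment still holds culturable *Salmonella*, possibly because cells stressed by life in water cannot tolerate them. Your fraction could be missing a tenth or more of the positives.

Work at BSL-2 as follows.

1. Shake each membrane in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Move 1 mL into 10 mL TT and 0.1 mL into 10 mL RV. Incubate for 20–24 hours at 37°C, or keep RV near 42°C if you follow a standard method.
3. On transfer day, streak the pre-enrichment onto XLT-4. Failing that, refrigerate it and streak it if both broths come up empty, accepting some risk of storage losses.
4. If you stock modified semisolid RV, inoculate it with 0.1 mL pre-enrichment and incubate at 37°C for 20–24 hours.
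5. Streak each broth and any spreading semisolid growth onto separate XLT-4 plates. Hold all XLT-4 at 37°C and read at 24 and 48 hours.
6. Purify up to three suspect colonies and confirm by agglutination or PCR.
7. Count a confirmed isolate from any route as a positive. Write "not detected" only when every route is negative.

Keep the same routes all season, and compare with earlier seasons using only the routes and conditions they share. Don't drop the broths, since the direct plate hasn't been shown to replace them.

The evidence is limited and comes from creek swabs. Your gain may differ with filters, with RV at 42°C, or with plain pre-enrichment at 37°C, where competitors could overgrow the plate. To check, divide the positives missed by both broths by all positives each month. Broth recovery can sag for months, making a pond look seasonally clean.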